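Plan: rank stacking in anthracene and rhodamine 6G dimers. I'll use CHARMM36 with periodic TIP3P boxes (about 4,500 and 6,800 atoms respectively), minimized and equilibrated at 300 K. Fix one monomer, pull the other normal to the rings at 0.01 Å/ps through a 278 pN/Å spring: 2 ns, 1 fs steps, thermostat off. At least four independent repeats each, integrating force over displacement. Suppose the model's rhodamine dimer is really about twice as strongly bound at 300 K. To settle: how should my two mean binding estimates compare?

Expected result: the rhodamine 6G mean should come out clearly larger, at roughly twice the anthracene mean, within the scatter of the repeats.

Each pull covers 20 Å, enough to separate the pair and reach bulk solvent. The force integral therefore captures the work of unstacking, and the same protocol applies to both dimers.

Could running without a thermostat move the temperature enough to distort the comparison? The smaller box holds about 1,500 waters, giving a heat capacity of roughly 110 kJ/mol per kelvin, and the larger has about half as much again. Pulling supplies some tens of kJ/mol. Even if 100 kJ/mol went entirely into heat, the rise would be only about 1 K. Integration drift over 2 ns at 1 fs steps should also be small with normal settings. Even a few kelvin would change binding by only a few percent, nowhere near a factor of two. The water is an adequate heat bath, so the thermostat can stay off.

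The pulling speed is 1 m/s, at which solvent drag adds roughly a few kJ/mol to each estimate. Together with thermal noise, this means the ratio will not be exactly two, but the order should hold.

Integrate both systems over the same displacement range, ending once the interaction has died away, and report each mean with its standard error. Rank rhodamine 6G as the stronger stacker, by about twofold.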